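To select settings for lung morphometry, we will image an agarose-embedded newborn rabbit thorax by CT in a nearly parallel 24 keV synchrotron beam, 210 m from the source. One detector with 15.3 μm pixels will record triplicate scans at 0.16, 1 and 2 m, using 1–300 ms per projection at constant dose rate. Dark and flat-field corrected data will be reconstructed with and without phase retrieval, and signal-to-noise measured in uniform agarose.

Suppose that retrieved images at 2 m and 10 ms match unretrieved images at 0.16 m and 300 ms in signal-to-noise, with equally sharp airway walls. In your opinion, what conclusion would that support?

Signal-to-noise in uniform agarose responds to photon counts and to any smoothing in the detector or reconstruction. Phase retrieval is a low-pass filter, so it could raise that figure simply by blurring. Without a real propagation benefit, however, the 10 ms images could match the 300 ms images only by having softer airway walls. Equal sharpness argues against that explanation. Residual fringes at 0.16 m would, if anything, make the reference look sharper.

Diffraction might seem to amplify noise along with fine detail, cancelling the gain. However, counting noise arises at detection, after propagation, and depends on the local mean intensity. With magnification of only about 1% and modest air absorption, counts behind uniform agarose change little with distance. Propagation therefore strengthens edges without comparably strengthening noise, and retrieval restores the edges while suppressing that noise.

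The result would support a real, roughly thirtyfold dose reduction at matched signal-to-noise and airway sharpness, since dose scales with exposure time here, provided the projection count is the same. The gain belongs to the longer distance and retrieval together. Using 2 m and 10 ms with retrieval would be a justified choice for morphometry of these airways in this preparation.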